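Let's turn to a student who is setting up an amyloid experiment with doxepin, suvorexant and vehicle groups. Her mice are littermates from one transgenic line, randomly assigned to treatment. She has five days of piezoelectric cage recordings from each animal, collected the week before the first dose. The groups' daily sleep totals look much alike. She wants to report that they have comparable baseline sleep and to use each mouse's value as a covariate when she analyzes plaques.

Can she trust the cages for this? Remember when they mislead us. They recognize sleep from a still body and regular breaths, and a drug such as doxepin can produce both in an animal that is awake. Different treatments then carry different errors, so equal readings need EEG/EMG confirmation before we call them equal sleep.

Now look at her dates. Every recording was made before any mouse received a drug. "Doxepin" was only a word on a cage card. These are undrugged animals of the same line on the same equipment, and we have no reason to expect the scoring error to differ by group.

So she proceeds in the usual way. She averages each mouse's sleep across the recorded days, tabulates group means and standard deviations for the light and dark phases, and enters each animal's baseline in the plaque model. She describes the measure as piezo-estimated sleep. Nothing in this question calls for implanting electrodes, and her recordings are well suited to answering it.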